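Five minutes in Proteinase K can leave a schistosome larva's nerves invisible to tubulin antibodies. The enzyme is meant to let antibodies in, but probably digests their binding sites too. Excretory cilia still stain brightly, so nothing seems amiss. A preparation can thus erase a delicate feature while a tougher one offers false reassurance.

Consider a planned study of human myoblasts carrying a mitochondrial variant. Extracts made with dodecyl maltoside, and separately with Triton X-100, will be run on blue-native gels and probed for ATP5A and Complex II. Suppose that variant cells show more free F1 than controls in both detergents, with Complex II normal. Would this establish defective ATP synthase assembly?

Every sample passes through one shared treatment, and whatever that treatment removes will seem to have been missing already. Coomassie G-250 takes the protease's place, although it dissociates rather than digests: it can detach F1 from Fo. Intact synthase corresponds to the nerves, and Complex II to the cilia. Agreement between detergents cannot clear a dye present with both. Assembly may be underestimated, and a complete but fragile enzyme mistaken for an unfinished one.

The primary measurement should be high-resolution clear-native PAGE, in which 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer replace all Coomassie. Match detergent-to-protein ratios, and include cells lacking mitochondrial DNA to mark true subassemblies. Excess F1 persisting on this gel would support a defect, whereas F1 confined to the blue gel would suggest an artefact.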